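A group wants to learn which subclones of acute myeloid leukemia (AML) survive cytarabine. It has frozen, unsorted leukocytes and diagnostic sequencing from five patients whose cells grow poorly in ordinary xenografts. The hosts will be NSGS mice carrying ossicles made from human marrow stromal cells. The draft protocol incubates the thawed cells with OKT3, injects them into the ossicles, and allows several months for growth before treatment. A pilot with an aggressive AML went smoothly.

**1. Will this protocol supply mice for the drug comparison?**

It may not. Unsorted leukocytes contain patient T cells, and brief OKT3 treatment that controls them after intravenous injection can fail after injection into an ossicle or bone. Graft-versus-host disease can then end the experiment before there is leukemia to treat. One untested explanation is that antibody-coated T cells are cleared better from blood than from a niche. The pilot offers little reassurance, because vigorous AML appears to suppress or outcompete surviving T cells.

**2. What should the group do instead?**

It should inject intravenously, which colonizes ossicles about as well, even without irradiation.

Let the ossicles develop for 4–8 weeks. Incubate the leukocytes with 1 µg OKT3 per million cells for 15–30 minutes, and inject 0.4–1.0 million per mouse without washing. Include mice without ossicles to measure the niche's contribution.

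Check weight and clinical signs regularly, and stain blood about monthly for human CD45, CD3, CD33, CD34 and CD14. Score at least 1% human CD45-positive cells bearing CD33, CD34 or CD14 as engraftment. Separately, score at least 1% bearing CD3 as T-cell expansion, which calls for closer welfare checks.

If local injection is essential, physically deplete T cells or purify blasts first.

**3. What must be established before a lost subclone is attributed to cytarabine?**

The subclone must be present in untreated grafts. Harvest at about 30 weeks, or earlier at humane endpoints, and analyze each ossicle separately from mouse marrow. Weak grafts live mainly in ossicles, so negative blood does not establish failure. Confirm patient mutations in sorted blasts, and compare variant allele frequencies between the input and replicate untreated mice.

Some samples will fail by either route. The evidence for this route choice is thin and other laboratories' results are mixed, so check CD3 and ossicle engraftment in a small cohort using a weak sample first.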